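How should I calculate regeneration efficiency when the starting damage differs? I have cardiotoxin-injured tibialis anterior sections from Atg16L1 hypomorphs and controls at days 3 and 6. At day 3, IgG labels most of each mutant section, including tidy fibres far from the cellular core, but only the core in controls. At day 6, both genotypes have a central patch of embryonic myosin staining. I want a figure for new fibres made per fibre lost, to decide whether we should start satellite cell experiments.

**Best answer:** Most people would divide the day 6 embryonic myosin count by the day 3 IgG count. That could manufacture a regeneration defect, because IgG also enters permeable fibres that survive and never need replacing.

Fix the denominator first. Working blind, compare whole sections with uninjured muscle of the same genotype. Set aside as leaky any positive fibres with normal size and shape, peripheral nuclei and no neighbouring infiltrate. Keep as necrotic those surrounded or invaded by cells, which are typically small or misshapen. List uncertain cases separately.

Next, inspect the outer region at day 6. Large IgG-negative fibres with peripheral nuclei and sarcolemmal dystrophin support survival, whereas small, centrally nucleated fibres with embryonic myosin indicate replacement. This check matters because the evidence for survival is sparse and indirect.

If survival holds, divide each genotype's mean regenerating count at day 6 by its mean necrotic count at day 3, using matched section levels. Treat this index as rough, since the animals differ between days and slow clearance also raises necrotic counts.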